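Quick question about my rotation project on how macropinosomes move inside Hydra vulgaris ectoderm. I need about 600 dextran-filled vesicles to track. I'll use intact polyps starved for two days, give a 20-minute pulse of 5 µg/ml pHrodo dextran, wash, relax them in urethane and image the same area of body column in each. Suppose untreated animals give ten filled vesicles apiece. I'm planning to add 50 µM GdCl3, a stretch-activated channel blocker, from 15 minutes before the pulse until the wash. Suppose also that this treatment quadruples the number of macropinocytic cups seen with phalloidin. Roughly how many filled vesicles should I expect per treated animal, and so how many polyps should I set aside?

It helps to follow one bit of dextran from the medium to your screen. It has to enter an open cup, the cup has to seal, and the new vesicle has to acidify enough for pHrodo to glow. Only then can you count it. Dextran in a cup that is still open, or that collapses without sealing, leaves with the wash.

Phalloidin shows you only the first stage, frozen at one moment. The number of cups in that snapshot depends on both how often they form and how long each lasts. Four times as many could mean four times as many starting, but it could equally mean that each takes four times as long to close, which would deliver no extra vesicles. Gadolinium blocks stretch-activated channels, but it also interferes with other calcium entry and binds membrane lipids, so slowed or failed closure is a real possibility. Cups that finish closing after the wash would mostly take in unlabelled medium. Multiplying ten by four, and setting aside only fifteen polyps, therefore assumes the very step you haven't measured.

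The remaining steps are less worrying. Your untreated count already reflects the dim signal from dilute dextran, the time needed to acidify, the urethane and the limited imaging area. Starvation is also the same in both groups, and the gadolinium is washed out before you track movement. None of these justifies a further correction.

Your only measure of finished, visible vesicles is thus ten per animal. At that yield, 600 vesicles takes sixty polyps, and a few animals will be lost in handling or move too much to track.

Plan on roughly ten filled vesicles per treated animal, and set aside about seventy polyps, including spares. Ten is a cautious planning figure, and I am unsure of the true yield, but the cup count gives you no sound basis for budgeting on forty.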